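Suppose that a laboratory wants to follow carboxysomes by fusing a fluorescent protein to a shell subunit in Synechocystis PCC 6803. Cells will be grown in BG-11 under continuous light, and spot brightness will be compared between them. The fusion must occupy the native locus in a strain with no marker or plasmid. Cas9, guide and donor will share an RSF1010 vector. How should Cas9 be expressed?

The task calls for a harmful enzyme to be tolerated at one stage and to act exhaustively at the next. Such systems have a lower limit on useful expression as well as an upper limit on background, and a design aimed solely at safety can miss the lower one.

Here, leak kills transformants, whereas scant Cas9 probably leaves some of the roughly twenty chromosomes untagged. Mixed cells could look dimmer, and their genetic differences could be mistaken for differences in carboxysome size.

The solution is to combine a strong promoter with a tight switch, although the right parts cannot be deduced from their strength. PconII reportedly edits poorly, and the weak riboswitch C also leaks. Place Ptrc, its 5′ UTR, the constant region and riboswitch B before untagged Cas9, and add PnrsB driving LVA-tagged MazF. Obtain transformants without inducer, then plate on 0.25 mM theophylline for 10–14 days. Test green colonies by PCR for absence of the untagged allele, restreaking mixed ones on inducer. Finally, plate on nickel and verify loss of the vector before imaging.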